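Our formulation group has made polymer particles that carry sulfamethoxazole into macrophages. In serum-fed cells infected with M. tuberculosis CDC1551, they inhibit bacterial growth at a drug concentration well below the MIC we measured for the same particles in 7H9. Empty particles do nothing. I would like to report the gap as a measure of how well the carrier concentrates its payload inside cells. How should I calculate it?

That gap could arise without any delivery benefit. Macrophages seem to furnish B12, which 7H9 lacks. Because CDC1551's MetH is defective, B12 shutting down MetE should strand folate in its methylated form, making the payload much more potent.

Obtain MICs for particles and free drug without B12, with B12 titrated upward from 1 µM, and with B12 plus 1 mM methionine as a starvation check. Run MetH-intact H37Rv too, and require untreated growth everywhere. Credit the carrier only with its advantage over free drug in macrophages infected with the same strain.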